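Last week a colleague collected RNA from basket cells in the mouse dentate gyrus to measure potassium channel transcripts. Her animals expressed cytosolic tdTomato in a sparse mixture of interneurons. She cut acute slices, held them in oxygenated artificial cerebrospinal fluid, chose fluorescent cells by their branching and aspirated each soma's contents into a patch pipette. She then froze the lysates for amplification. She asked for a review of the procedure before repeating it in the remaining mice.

Her choice of label is sound. Soluble reporters are lost when unfixed tissue is frozen, thawed and air-dried, apparently leaking from damaged cells. Selecting by dendrites under those conditions requires a transmembrane fusion such as eNpHR3.0-YFP. Her neurons, however, were alive with intact membranes when she identified them, and nothing was frozen until after collection. The tdTomato therefore still filled their processes when she needed it. A new construct would gain her nothing, and she should continue with the same mice, harvesting procedure and routine controls.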